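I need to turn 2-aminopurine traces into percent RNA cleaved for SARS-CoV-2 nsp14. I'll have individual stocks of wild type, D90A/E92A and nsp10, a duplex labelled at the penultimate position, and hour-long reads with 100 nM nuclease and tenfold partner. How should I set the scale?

A scale needs a bottom, and a disabled enzyme looks like a ready-made one. But any reference that slowly makes product is a moving floor, and subtracting it shrinks every other result.

If D90A/E92A creeps upward, I'd understate cleavage. It can do so with nsp10, after a lag, although other labs detect nothing by FRET or gels. The disagreement is unexplained, so I must check mine.

I'll calculate conversion as (F − F_RNA)/(F_free − F_RNA), using enzyme-free RNA and equimolar free reporter, and multiply by 100. The mutant goes in as an unknown, read far past the wild-type plateau and checked on a gel. Before calling any rise contamination, I'll compare each separately purified subunit alone with the mixture, keeping concentrations equal. Similar activity in a lone subunit suggests stray RNase, while activity requiring both favours nsp14 itself, without ruling out a trace of wild type.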